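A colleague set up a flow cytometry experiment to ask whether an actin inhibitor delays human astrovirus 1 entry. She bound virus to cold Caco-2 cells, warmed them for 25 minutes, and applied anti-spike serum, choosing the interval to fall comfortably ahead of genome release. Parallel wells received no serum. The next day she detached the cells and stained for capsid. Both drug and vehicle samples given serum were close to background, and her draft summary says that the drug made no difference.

Establish when half the virus escapes this serum in vehicle-treated cells before judging the drug. With the control near background, there was no room to see a decrease, so the run is inconclusive.

Her interval assumes that virus becomes safe from antibody before it releases its genome. Although uptake does come first, measured escape can trail well behind release. With this virus, a reasonable expectation is about two hours for serum and about one for a monoclonal, while the release half-time is under an hour. Counting cells in a cytometer leaves that problem intact, because it comes from the stopping step.

For the repeat, she should record one serum lot, dilution, exposure length and temperature and use them throughout, recalibrating after any change. The inoculum should be low enough that the percentage of positive cells is proportional to dose, and uninfected cells should define background.

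She should then run vehicle alone, applying serum at 0, 30, 60, 120, 180 and 240 minutes. The zero sample should resemble uninfected cells. Appreciable infection there points to insufficient neutralization or premature warming. A curve still rising at four hours needs later samples, and one already beyond halfway at 30 minutes needs earlier ones.

After subtracting background from both values, she should divide the percentage positive with serum by the percentage positive without it. The interpolated time at which this equals 0.5 becomes her working interval. Two hours is the best guess if she cannot run the curve, although its basis is narrow and her serum may behave differently.

Finally, she should retest drug and vehicle at that interval, normalizing each to its own sample without serum. A reduced ratio suggests delayed entry, which she can check by comparing fold delays with a neutral red assay. She should report the timing as antibody escape, since true internalization requires a surface inactivation step that uses no antibody.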